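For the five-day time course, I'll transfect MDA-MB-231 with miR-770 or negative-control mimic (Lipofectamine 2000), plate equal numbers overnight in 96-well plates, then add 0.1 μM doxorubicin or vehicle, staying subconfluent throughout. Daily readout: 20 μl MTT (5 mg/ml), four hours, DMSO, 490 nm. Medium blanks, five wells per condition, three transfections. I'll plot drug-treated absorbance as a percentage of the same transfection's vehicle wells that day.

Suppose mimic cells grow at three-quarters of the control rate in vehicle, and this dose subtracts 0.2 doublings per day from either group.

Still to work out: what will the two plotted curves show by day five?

I need to see what survives dividing each group by its own vehicle wells. If control cells make g doublings per day, their treated-to-vehicle ratio after t days is 2^((g − 0.2)t) divided by 2^(gt), which is 2^(−0.2t). For mimic cells I replace g with 0.75g, and it cancels in the same way.

Could slower growth make the mimic cells look resistant? It would if doxorubicin removed a fixed proportion of each group's growth rate, but here it removes the same absolute amount. Subconfluence also keeps the faster vehicle wells from plateauing.

I also wonder whether MTT will track cell number, since doxorubicin-treated cells can enlarge and reduce more dye per cell. That could lift both curves somewhat, but separating them would require a different per-cell response to the drug in mimic cells, which nothing here suggests.

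I therefore expect two essentially overlapping curves, at about 87%, 76%, 66%, 57% and 50% of vehicle on days one to five of treatment. The mimic's growth defect will appear in the raw vehicle absorbances, while the normalised plot will correctly show the same drug-induced loss of growth rate in both groups.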